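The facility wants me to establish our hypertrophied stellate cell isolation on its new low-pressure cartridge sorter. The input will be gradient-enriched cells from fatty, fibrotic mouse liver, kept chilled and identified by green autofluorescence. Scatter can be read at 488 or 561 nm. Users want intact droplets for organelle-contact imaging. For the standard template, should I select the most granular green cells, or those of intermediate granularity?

The first choice treats the strongest response as the best specimen. That only works if nothing undesirable also strengthens the response. When degraded material can do so, the end of the distribution is where it collects.

On a conventional nozzle sorter, the green stellate cells with the highest side scatter mostly come out opaque, their fluorescence no longer confined to droplets. If sorting causes this, a gentler instrument might spare them. But that cause is only a suggestion, and they might be compromised before they go in. The evidence is thin, and I can't assume that low pressure solves it. I might otherwise hand every user a template that gives good fluorescence purity and little to image.

Intermediate granularity is the better starting point, with an explicit side-scatter maximum. I'll use the 561 nm signal on a linear axis, because a logarithmic one squeezes the bands together. Old channel numbers won't transfer, so I'll collect both bands here and look at 100–200 cells from each in phase contrast and green fluorescence. If the pattern holds, opaque cells should dominate the upper band, and I'll fix the maximum at that transition. Until I have my own counts, users should plan on about half of the medium band being intact.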